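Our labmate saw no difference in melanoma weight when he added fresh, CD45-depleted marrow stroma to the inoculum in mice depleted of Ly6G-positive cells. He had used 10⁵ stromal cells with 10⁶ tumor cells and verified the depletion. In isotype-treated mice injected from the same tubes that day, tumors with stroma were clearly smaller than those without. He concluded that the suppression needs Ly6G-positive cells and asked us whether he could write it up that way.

Keep the dose and go ahead with that interpretation. A missing stromal effect is suspect when the inoculum is rich in stroma, since suppression that is obvious at one stromal cell to ten tumor cells can shrink at one to one and disappear at two to one. In that case, the next move would be to drop to one to ten. He was already there, and his isotype groups show that the same suspension was active. Excess stroma does not explain his result.

He should analyze all four groups together, testing the interaction between stroma and antibody treatment. He should also report the stromal effect, with its confidence interval, under each antibody. Depletion can reduce tumor size by itself, so depleted mice given stroma must be compared with depleted mice given none, as he has done.

The claim should stay confined to this model, this dose, and co-injection. Experience with marrow stroma is inconsistent across laboratories, so he should verify the finding in an independent cohort.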